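When comparing insert coatings for retinal pigment epithelium (RPE), it is natural to score polarity by the basal:apical VEGF ratio, since RPE normally secretes VEGF mainly basally. But in primary porcine RPE grown for 28 days on polyester Transwells in 10% serum, a four-hour collection reads roughly flat on laminin, with wide scatter, and reversed on poly-D-lysine. Yet bestrophin-1 (BEST1) is correctly enriched basolaterally on both, as it is on collagen IV, fibronectin and uncoated inserts. Uncoated inserts show basal VEGF bias more often, so ranking by VEGF can favor them over coated cultures with polarized membranes.

The cause isn't established. Coatings may bind basally secreted VEGF, or four hours may be too short for apical clearance to create a bias, though secretion itself may really become less basal.

Laminin cultures lack clear basal bias at day 28 in 1%, 5% and 10% serum, and uncoated inserts sometimes lose it by then too. Four hours can still reveal basal bias at days 7 and 14, including on collagen IV and sometimes laminin. Don't assume that other RPE sources or insert materials escape the mismatch.

VEGF remains the right readout when secretion itself is the question. Before interpreting a flat ratio, convert concentrations to amounts, since equal concentrations in 1 mL apical and 1.5 mL basal medium mean 1.5 times as much basally. If it stays flat, first try a 24-hour collection alongside the four-hour one on the same coated and uncoated inserts, though this isn't a proven remedy.

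BEST1 staining works for confirming membrane polarity at day 28. Image 10 µm cryosections at 63× and calculate (basolateral intensity/area) ÷ (apical intensity/area), where values above one indicate basolateral enrichment. This index separates few surfaces and isn't established as a better way to rank them, so report it alongside VEGF and weigh transepithelial resistance and morphology when choosing a coating.

For porcine RPE, and as a starting point in similar cultures, coat with 20 µg/mL laminin at 100 µL/cm², seed in 10% serum and switch to 5% after three days. Compared with laminin kept in 10% serum, expect roughly triple the day-28 resistance, although resistance in 10% serum can itself vary threefold between runs. Somewhat more cultures survive in 5%, but about a fifth fail to reach confluence. Confirm BEST1 localization at this lower serum level, where it isn't established.

Do not reject a coating as failing to polarize RPE on a flat or reversed four-hour VEGF ratio alone; check where BEST1 sits first.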